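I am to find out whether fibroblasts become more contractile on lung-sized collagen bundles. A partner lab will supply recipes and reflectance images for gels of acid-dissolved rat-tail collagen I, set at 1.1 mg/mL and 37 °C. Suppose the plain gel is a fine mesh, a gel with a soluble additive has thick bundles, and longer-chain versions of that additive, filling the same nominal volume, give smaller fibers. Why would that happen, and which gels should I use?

Collagen fiber size depends on what surrounds the protein as it assembles. This pattern is known for crowding with polyethylene glycol (PEG), so I'll confirm the additive's identity. At equal volume occupancy, 8 kDa PEG can give tissue-sized bundles, larger PEG gives smaller fibers, and uncrowded gels are finest.

Concentrated PEG generally promotes protein association, but why longer chains give smaller fibers is unresolved. It might be their higher viscosity or their lower mass concentration. These images couldn't separate the two.

I can choose a recipe without settling that. I'll mix neutralized 2.25 mg/mL collagen equally with about 400 mg/mL 8 kDa PEG in PBS, bracketing that estimate of 100% final occupancy. After an hour at 37 °C and two PBS washes, I'll compare cell-free gels with lung sections.

Bundling can stiffen gels around fivefold, so I couldn't credit extra contractility to architecture alone. If the pilot matches lung, I'll use 8 kDa gels, include osmotically matched 400 Da PEG as my low-crowding control, and measure stiffness and viability in both.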